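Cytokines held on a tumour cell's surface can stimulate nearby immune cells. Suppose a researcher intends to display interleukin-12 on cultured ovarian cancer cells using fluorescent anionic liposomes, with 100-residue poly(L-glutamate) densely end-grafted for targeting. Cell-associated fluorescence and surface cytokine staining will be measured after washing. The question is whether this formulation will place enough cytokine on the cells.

Selecting the polymer settles only part of the design. In one ovarian cancer line at least, this graft makes liposomes associate about ten times less than bare ones. Laid over poly(L-arginine), the same polymer makes them associate about ten times more. Attachment thus accounts for a roughly hundredfold difference. Nor is there a general rule against grafts, since lipid-anchored hyaluronan promotes uptake by CD44-rich liver cancer cells.

Each combination of polymer and attachment should therefore be measured against bare particles in the intended cells. Incubate all formulations at one lipid concentration, for example 1 µg/mL for 4 hours, then wash and read. Subtract the backgrounds given by untreated cells and by particles in cell-free wells, and divide by each formulation's relative brightness. Because this signal includes internalized liposomes, stain unpermeabilized cells to confirm that the cytokine is exposed.

Layered particles tend to remain at the surface, which suits display. Build this carrier by adsorbing poly(L-arginine) and then poly(L-glutamate), and scale it up once it outperforms the bare control.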